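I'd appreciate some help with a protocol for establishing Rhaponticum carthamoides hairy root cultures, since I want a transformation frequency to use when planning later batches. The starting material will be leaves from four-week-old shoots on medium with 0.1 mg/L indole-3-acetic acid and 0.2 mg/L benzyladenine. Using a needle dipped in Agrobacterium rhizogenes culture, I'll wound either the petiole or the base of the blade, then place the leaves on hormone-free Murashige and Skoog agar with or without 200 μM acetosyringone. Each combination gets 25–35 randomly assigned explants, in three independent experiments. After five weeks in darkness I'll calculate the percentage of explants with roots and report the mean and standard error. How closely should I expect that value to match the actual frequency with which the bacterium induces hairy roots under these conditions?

Let's follow a cell beside the needle track. Within hours it mounts a wound response, and over the next few days bacteria attach and may deliver T-DNA. If they succeed, it has weeks to organize a root.

Could its untransformed neighbour root too? Detached leaves can accumulate auxin at the cut base, and we would count those roots. But our leaf grew with benzyladenine, which opposes rooting, and only a little indole-3-acetic acid, which is quickly metabolized. It now sits in darkness with no added auxin. Shifting our estimate by ten points would require one leaf in ten to form only ordinary roots. That is possible in readily rooting species, but these conditions favour a low background.

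We can compare that with sampling noise. With about 90 explants per combination and a frequency of, say, 40%, the standard error is roughly five percentage points.

So we should expect the value to be a reasonable planning estimate, within roughly ten points of the true induction frequency, or somewhat more if batches vary. A set of leaves wounded with a sterile needle would confirm the low background, and continued branching growth of excised roots on hormone-free medium, with rol PCR, would verify the lines we keep.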